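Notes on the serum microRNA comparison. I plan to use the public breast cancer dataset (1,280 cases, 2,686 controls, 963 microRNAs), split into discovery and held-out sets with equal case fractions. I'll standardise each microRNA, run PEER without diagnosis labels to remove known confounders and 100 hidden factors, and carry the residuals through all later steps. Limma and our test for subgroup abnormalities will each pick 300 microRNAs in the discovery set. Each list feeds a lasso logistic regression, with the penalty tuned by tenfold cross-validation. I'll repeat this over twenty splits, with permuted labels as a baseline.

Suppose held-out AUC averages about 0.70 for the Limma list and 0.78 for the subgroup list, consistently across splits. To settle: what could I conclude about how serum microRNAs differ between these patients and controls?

I could conclude that some case-control information survives PEER, and that the subgroup list captures it better for this classifier. I could not conclude that patients differ only modestly from controls, or mainly through subgroup abnormalities.

The reason is what PEER removes. Without diagnosis labels, it cannot distinguish unwanted variation from a disease effect shared by many microRNAs. That would matter little if diagnosis explained too little variance to be picked up, but cases make up about a third of nearly 4,000 samples, and I am fitting 100 factors to only 963 microRNAs. Any substantial coordinated shift would almost certainly be absorbed.

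This also affects the two methods unequally. Limma looks for mean shifts, which are readily removed when shared across microRNAs. Extreme values in a few microRNAs in a few patients are more likely to survive. The adjustment could therefore produce the 0.08 advantage, and the ranking might reverse without it. Twenty splits reuse the same residuals, and permuted labels only establish chance performance, so neither reveals what was lost.

I'll rerun the same splits with known confounders only, then with 5, 20 and 100 factors, and test how well the factors themselves predict diagnosis. If they predict it well, I have removed a major difference between the groups. Deciding whether that difference reflects cancer or serum handling would take cases and controls collected and stored alike.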